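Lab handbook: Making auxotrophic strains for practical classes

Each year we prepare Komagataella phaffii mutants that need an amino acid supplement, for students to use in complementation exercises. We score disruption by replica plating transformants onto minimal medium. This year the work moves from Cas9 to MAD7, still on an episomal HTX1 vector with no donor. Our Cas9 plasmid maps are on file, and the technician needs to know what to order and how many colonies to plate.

1. End MAD7 with the K. phaffii Set7 nuclear localization signal, in frame before the stop codon. Do not carry over SV40 from the Cas9 maps, because it usually leaves MAD7 making almost no mutants.
2. Order the exact human-optimized sequence validated with Set7, marked "do not reoptimize." Synonymous versions differ severalfold in editing, and host codons can fail altogether with this signal. The fallback is to compare several versions or use the developer's E. coli-optimized gene.
3. Use the developer's E. coli guide scaffold, flanked by ribozymes. It offers a smaller advantage than steps 1 and 2.
4. Check the construct at GUT1 by scoring 40–70 random colonies on glycerol and sequencing several. These design rules have a narrow evidence base. Far fewer transformants than with empty vector suggests toxicity.
5. Try several guides per biosynthetic gene, since many fail. Recover colonies on supplemented medium so that mutants survive.
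6. From each guide's edited fraction p, choose n colonies so that 1 − (1 − p)^n reaches 0.95. At p = 0.2, plate at least 14.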